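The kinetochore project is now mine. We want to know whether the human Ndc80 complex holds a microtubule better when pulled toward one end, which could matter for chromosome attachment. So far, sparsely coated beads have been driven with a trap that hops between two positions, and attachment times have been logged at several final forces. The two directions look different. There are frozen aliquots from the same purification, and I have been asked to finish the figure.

My first impulse is to collect more hops and tighten the error bars. But that assumes the bond has no memory of being loaded almost instantly. If the hop changes how it breaks, I could get a very precise asymmetry that disappears under gentle pulling. Trimming the earliest releases wouldn't help, because the survivors took the same jolt. I need slow ramps on those aliquots.

First, I'll leave the trap stationary and move the stage back and forth along a microtubule of known polarity. I want stiffness times speed near 5–6 pN/s. For a weak binder, 0.025 pN/nm at 225 nm/s is a sensible start.

Next, I'll select attachments that begin at zero force, rejecting any that form while the bead is still returning to the center. A straight-line fit to the last 200 ms before each rupture will give me the actual loading rate, r(F). The linkage stretches, so this will vary with force and fall below the nominal value.

Then I'll calculate k(F) = r(F)p(F)/S(F) for each direction, where p is the rupture-force histogram normalized to unit area and S is the fraction of attachments surviving to F. I'll bootstrap confidence bands and run a Kolmogorov–Smirnov test on the two sets of rupture forces.

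A symmetric result only means something if the setup can detect asymmetry, so I'll include a nucleotide-free dynein motor domain, which should hold harder backward. I'll also compare my low-force rates with unloaded fluorescence lifetimes, allowing that the trap's vertical pull may hasten release.

The key panel will overlay ramp and hop rates, separately for each direction. Agreement lets me keep the old data. Disagreement means I describe the asymmetry as protocol dependent and try different rise times. I only know of this problem in one dynein fragment, with an unproven cause and no known safe speed, so the overlay has to decide it for Ndc80.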